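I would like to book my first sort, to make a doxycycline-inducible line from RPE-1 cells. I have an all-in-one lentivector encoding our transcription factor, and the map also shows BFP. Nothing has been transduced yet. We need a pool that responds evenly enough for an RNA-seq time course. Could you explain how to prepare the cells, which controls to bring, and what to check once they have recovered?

Plan to sort uninduced cells for a narrow band of BFP, about a week after transduction. First check that BFP has a constitutive promoter. If it's doxycycline-driven, you'll need a roughly 24-hour pulse before sorting, or drug selection if your factor changes cells irreversibly (hTERT RPE-1 cells are often already puromycin-resistant).

1. Titrate the virus and expand a culture that is 20 to 30% positive, so most positives carry one copy. Use tetracycline-free serum throughout.
2. When booking, mention the lentivirus and request an hour with a violet laser and 100 micron nozzle.
3. Bring 5 to 10 million cells, strained and on ice, at 5 million per mL in calcium-free PBS with 1% BSA and 2 mM EDTA. Add a far-red viability dye, since DAPI overlaps BFP.
4. For controls, bring untransduced cells with and without the dye.
5. Collect at least 200,000 live singlets from the middle of the positive peak into complete medium, as the brightest tend to carry extra copies and leak.
6. After a week, freeze stocks and check BFP, growth and mycoplasma. Try 0 to 1,000 ng/mL doxycycline and stain for your factor, choosing the lowest dose that induces evenly. If it's patchy, re-sort or combine several good clones.

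Include doxycycline-treated parental cells in the RNA-seq to identify the drug's own effects.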